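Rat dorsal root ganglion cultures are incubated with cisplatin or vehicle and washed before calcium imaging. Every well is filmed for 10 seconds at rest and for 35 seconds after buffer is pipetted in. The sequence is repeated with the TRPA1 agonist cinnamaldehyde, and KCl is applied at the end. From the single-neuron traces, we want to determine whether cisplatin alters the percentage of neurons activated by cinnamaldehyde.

Begin with what a buffer measurement contains. Every neuron contributes noise with mean μ and standard deviation σ. Pipetting also pushes on the cells, and pretreatment may cause a fraction p to respond with amplitude A. If noise and response are independent, then:

mean = μ + pA

SD = √(σ² + p(1 − p)A²)

When p is zero, mean + 3 SD sits just above the noise. When p is 0.1 and noise is small, it becomes 0.1A + 0.9A = A. The threshold now equals a whole response, so a sensitized culture can appear unresponsive. A 99th percentile fails once p exceeds 0.01, and sharing an inflated threshold merely undercounts both groups.

We therefore want a threshold that tracks local noise but cannot climb into the signals, which leads to these steps.

1. Verify recovery between additions, and compute each ΔF as the smoothed peak minus the baseline directly before it.
2. Pool vehicle-well buffer values across experiments recorded with the same settings. Before comparing treatments, fix C above their noise and below clear cinnamaldehyde or KCl responses.
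3. From all neurons in a well, calculate T = min(mean buffer ΔF + 3 SD, C). This cap is what prevents the undercount.
4. Report the percentage with cinnamaldehyde ΔF above T.
5. Estimate p separately as the fraction with buffer ΔF above C. An uncapped threshold would conceal the very responses that raised it.
6. Plot buffer values and uncapped thresholds by treatment. A high tail with frequent capping after cisplatin suggests real responses. Repeat the analysis with other plausible values of C.
7. Because agonist delivery carries the same push, repeat the comparison in buffer-negative neurons, which are a selected population, and test specificity with a TRPA1 antagonist.

This argument does not prove the formula optimal. Capping can admit false positives in technically noisy wells, and no suitable C exists when noise and responses largely overlap.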